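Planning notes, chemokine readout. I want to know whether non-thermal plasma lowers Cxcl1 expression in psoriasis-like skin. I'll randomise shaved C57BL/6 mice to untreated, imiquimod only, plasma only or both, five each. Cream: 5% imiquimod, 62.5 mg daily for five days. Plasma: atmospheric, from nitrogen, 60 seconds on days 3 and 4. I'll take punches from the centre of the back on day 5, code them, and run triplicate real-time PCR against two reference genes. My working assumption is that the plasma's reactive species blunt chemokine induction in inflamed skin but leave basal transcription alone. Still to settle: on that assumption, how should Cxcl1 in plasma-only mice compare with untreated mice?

Let's put the two groups side by side and list what separates them. Both are shaved, neither gets cream, and both are punched at the same site on day 5. The plasma-only mice also get reactive species, two minutes of nitrogen flow in total, and the handling needed to deliver it. Our assumption sets the effect of the reactive species on basal transcription to zero, so we need to ask whether the rest could move Cxcl1.

The gas could cool or dry the skin, and Cxcl1 does respond to irritation. To change our answer, though, a 60-second stream would have to do enough damage to keep a short-lived transcript elevated about a day after the last exposure. That is unlikely with inert gas on intact skin, and any response to brief restraint should also have faded. The cream base can affect skin in its own right, but neither of these groups receives it. It only limits how much of the cream's effect we can credit to imiquimod itself.

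Next, does normalisation cancel as we expect? Inflamed skin thickens and gains leukocytes, which can shift reference genes, but here we are comparing two uninflamed tissues of essentially the same composition. Basal Cxcl1 is low, so we may see late, scattered Ct values. That widens the uncertainty without favouring either group.

So we should expect plasma-only mice to have about the same low Cxcl1 expression as untreated mice, with a fold change near 1 and a ΔΔCt near zero. The plasma's effect should appear in the other pair, where imiquimod alone raises Cxcl1 and the combined treatment brings it part of the way back towards baseline.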